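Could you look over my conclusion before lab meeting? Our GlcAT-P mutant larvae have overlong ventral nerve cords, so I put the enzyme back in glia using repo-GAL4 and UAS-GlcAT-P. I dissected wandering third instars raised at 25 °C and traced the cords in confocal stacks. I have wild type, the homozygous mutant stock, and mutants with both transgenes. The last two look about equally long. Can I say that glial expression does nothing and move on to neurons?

Saying that it does nothing could throw away a substantial rescue. The repo-GAL4 driver is a lethal insertion in repo, which glia need to differentiate, and one copy can lengthen an already long mutant cord by something approaching half. Your transgene might be cancelling that increase. Evidence for the enhancement is thin, so check it in your own stocks.

Cross to obtain homozygous mutants with one driver copy and no UAS-GlcAT-P (D). Raise them beside fresh rescue larvae (R), plain mutants (M) and wild type (W). Give D and R the same driver chromosome and reporter, and measure no Tubby larvae.

Judge rescue by the difference in means, D − R, with its confidence interval. The fraction rescued is (D − R)/(D − W), although partial recovery might only undo the driver's enhancement. If D − M lies tightly around zero, your original baseline was adequate.

Should rescue appear, test UAS-only mutants for leak and try an independent glial driver. Remember that gcm-GAL4 is also active in hemocytes.

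At lab meeting, say only that normal length was not restored.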